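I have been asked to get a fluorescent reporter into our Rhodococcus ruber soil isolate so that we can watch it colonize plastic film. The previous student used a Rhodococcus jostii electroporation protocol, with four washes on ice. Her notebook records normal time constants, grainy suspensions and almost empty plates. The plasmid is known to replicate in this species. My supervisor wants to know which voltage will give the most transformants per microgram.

Those grainy suspensions need attention before the voltage does. Cold washing can make some actinomycetes clump even when a relative tolerates it. Clumps probably keep DNA from the inner cells and make the pulse uneven, so a voltage series could fail throughout.

I will harvest one culture without icing it and divide it. Both halves get three water washes and one in 10% glycerol, one half cold and the other at room temperature. I will examine each resuspension under the microscope. Then I will match densities, chill both finished suspensions equally and pulse promptly with identical DNA and settings.

Efficiency is colonies divided by the product of micrograms of DNA and fraction plated. I also need blank no-DNA plates and PCR confirmation. Survival counts could mislead me, since an entire clump grows as one colony.

The support for warmer washes is thin and comes from a Nocardia strain, so I will repeat with independent cultures. If they disperse and transform better at room temperature, I will switch, and only then consider voltage.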